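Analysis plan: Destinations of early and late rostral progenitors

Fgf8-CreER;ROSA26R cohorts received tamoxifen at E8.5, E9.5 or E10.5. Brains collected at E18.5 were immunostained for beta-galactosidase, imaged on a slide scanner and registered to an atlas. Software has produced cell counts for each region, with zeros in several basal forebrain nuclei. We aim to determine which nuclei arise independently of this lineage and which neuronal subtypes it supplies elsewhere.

A zero will not be taken as evidence of independent origin. The scanner counts a descendant only if its progenitor recombined and the cell still expresses the reporter.

1. We will assess recombination first, since suitable drivers allow ROSA26R to label most adult forebrain neurons. We will verify Cre activity in progenitors before the neurons of interest are born and remove any neomycin cassette from the driver. Cohorts will be compared separately, because each pulse marks cells roughly 12 to 48 hours later and a day's delay can greatly reduce labeling.

2. For nuclei that remain empty, we will breed the driver separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ. ROSA26R seems to overlook some neurons in Fgf8-CreER and Fgf17-CreER lineages, even in late embryos, for reasons unknown. Findings vary among laboratories, so we need our own comparison. ROSA26R will still locate progenitors, which Tau misses.

3. Both reporters will be examined at E18.5 with identical tamoxifen treatment and atlas levels. Label found only with Tau will indicate a ROSA26R false negative. Additional Tau animals will be followed to about six weeks after birth for mature subtypes.

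4. After co-staining for subtype markers, we will calculate lineage composition as double-positive cells divided by reporter-positive cells. The labeled share of a subtype will be double-positive cells divided by marker-positive cells. Both matter, because sparse label can include most of a rare subtype. The best-labeled subtypes will provide a rough lower bound on recombination efficiency.

5. Unexpected label will be checked with no-tamoxifen controls and in situ hybridization for Cre.

Labeled nuclei will be reported as receiving cells. Remaining zeros will be reported as no contribution detected with the stated driver, timing and reporters. We will not adjust counts for missed neurons, because the evidence is qualitative and limited to two lineages.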